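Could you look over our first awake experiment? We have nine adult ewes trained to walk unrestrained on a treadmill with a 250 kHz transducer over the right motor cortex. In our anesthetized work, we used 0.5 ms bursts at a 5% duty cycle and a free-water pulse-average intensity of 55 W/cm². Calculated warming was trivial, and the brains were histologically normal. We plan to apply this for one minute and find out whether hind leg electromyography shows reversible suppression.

Your main change should be to find a separate intensity for each ewe before recording. Most may respond to your present setting with head shaking or sudden movement, which would disturb them and swamp a small effect. Normal tissue and minimal warming do not establish awake tolerance, and trained animals react too. Sensation in the scalp, which lies ahead of the attenuating skull, is one possible explanation.

1. **Calculate the starting dose.** With skull intensity transmission of about 0.26, your in situ spatial-peak pulse-average intensity is 55 × 0.26, or about 14 W/cm². Multiplying by the duty cycle gives a temporal average near 0.7 W/cm². Even that can provoke reactions.

2. **Test each ewe briefly.** Apply your pulsing for about ten seconds while watching her head and body. If you later add excitation, assess it separately with five bursts.

3. **Reduce and repeat after any reaction.** Continue until she stays settled. Expect many ewes to need 25–40% of the original intensity, or around 5 W/cm² in situ, which corresponds to about 19 W/cm² in water. An occasional ewe may need about 10%. Working upward from a low level would be gentler, but it is untested.

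4. **Build the controls around her final value.** Log it and use it for her off-target exposures. Assign on-target, off-target and no-ultrasound sessions in random order, with video to identify unrelated movement for exclusion.

5. **Verify suppression.** Record both hind legs at a constant walking speed. Convert mean rectified amplitude in each 30-second window to percentage change from baseline. Look for a left-sided decrease of several percent that resolves within roughly two minutes and is absent in controls. Her stepping may look unchanged.

The evidence behind these estimates is narrow, so rely on your own tolerance tests and report every ewe's dose. Repeat the tests if you change the restraint, beam path or frequency.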